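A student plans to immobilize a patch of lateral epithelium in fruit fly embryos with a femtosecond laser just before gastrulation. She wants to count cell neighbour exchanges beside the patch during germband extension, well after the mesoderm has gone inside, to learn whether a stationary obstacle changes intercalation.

**Why is roughly apical focusing inadequate?** In Drosophila gastrulae, anchors made 2–5 μm deep resist and then detach, according to bench observation rather than matched trials.

**Where should she aim?** She should target the epithelium–vitelline membrane interface, refocusing as the surface curves. Such anchors can hold throughout mesoderm invagination.

**Which exchanges should she count?** Holding beyond invagination is unsettled, so she should image every 15–20 s throughout extension, inspect kymographs, and count only exchanges that precede any detachment or tearing.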